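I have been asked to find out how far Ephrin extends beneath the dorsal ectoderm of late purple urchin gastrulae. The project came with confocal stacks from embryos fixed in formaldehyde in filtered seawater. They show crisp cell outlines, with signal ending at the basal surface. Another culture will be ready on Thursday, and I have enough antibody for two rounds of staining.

I cannot trust that boundary. Seawater formaldehyde loses cytonemes, the basal threads carrying most Ephrin signal, while the cell bodies still stain beautifully. I could be missing up to 15 µm, and methanol would be no better.

On Thursday I will drain live embryos and give them 20 minutes in cytoskeleton-stabilizing PEM fixative (4% formaldehyde, 100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8). Those amounts are only customary, so I will look for surviving threads with phalloidin before using antibody. Then I will measure to their Ephrin-positive tips.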